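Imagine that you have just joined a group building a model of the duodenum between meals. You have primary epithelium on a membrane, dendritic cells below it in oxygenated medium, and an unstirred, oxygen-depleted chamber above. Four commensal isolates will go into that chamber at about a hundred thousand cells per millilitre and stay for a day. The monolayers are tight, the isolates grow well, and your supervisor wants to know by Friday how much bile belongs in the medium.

Most of you would find a dose the cells tolerate, check that they tolerate the bacteria, and then combine the two. That assumes the harms add. But fasting levels of bile, harmless in air, can kill hypoxic epithelium. Commensals without bile can multiply several hundredfold and break the barrier. Put both in, and the tissue can survive. Your two sensible checks would have told you to abandon a working model.

So begin with everything present, including the dendritic cells, the real inoculum and the final oxygen conditions. Lay out replicate wells at 0, 2, 4 and 8 millimolar conjugated bile salts, with phosphatidylcholine at a quarter of each concentration. Prepare every dose with and without bacteria. Add sterile wells at 0 and 4 millimolar in air, so you can separate out oxygen.

Next day, stain for live and dead cells, since brightfield and actin images can make a dead layer look fine. Measure Lucifer Yellow permeability: multiply basal volume by basal concentration, then divide by the product of area, time and apical concentration. Assay basal cytokines, and count each strain by viability qPCR. Wherever an inoculated well is damaged, check that the inoculum actually took.

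Now comes the decision that matters most. Compare the wells containing both ingredients with hypoxic wells containing neither, and let replicate variation set your margins. The single-ingredient wells are allowed to die. Among passing doses, choose the closest to 4 millimolar. Don't go lower on instinct, because you may release the bacteria from control. If a bile-sensitive strain dwindles, object only if your question needs it.

By about 12 millimolar, expect damage regardless. The mechanism of protection is unsettled and the evidence is slim, so rerun the layout for each donor and community, and whenever you add flow, longer exposures or strong bile deconjugators.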